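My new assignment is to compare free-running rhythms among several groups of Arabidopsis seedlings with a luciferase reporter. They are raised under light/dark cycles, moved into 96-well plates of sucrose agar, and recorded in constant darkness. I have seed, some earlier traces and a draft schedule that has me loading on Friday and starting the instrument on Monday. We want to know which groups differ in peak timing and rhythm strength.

A rhythm recorded in darkness depends partly on how long the seedling has already lived in its well. Added light/dark cycles there can increase damping, scatter periods and push peaks later by roughly an hour each. That weekend looks like useful recovery, but it could cost me three hours of phase and around a quarter of my fits.

I should therefore finish entrainment before transfer, load seedlings at about six days old near the end of the day, and record from that dusk. Every group needs the same interval, so later runs need later sowing.

For analysis, I need one fitting window of three cycles or more. If I averaged relative amplitude error only where FFT nonlinear least squares succeeded, I would flatter the worst groups. I will enter 1 for each failure, average over everyone, and state the failure percentage.

Confinement and age have not been cleanly separated as causes, and the evidence on damping comes mainly from CCR2:LUC. If a treatment forces a wait, I will first try age-matched solvent controls at zero to three cycles and take the shortest workable stay.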